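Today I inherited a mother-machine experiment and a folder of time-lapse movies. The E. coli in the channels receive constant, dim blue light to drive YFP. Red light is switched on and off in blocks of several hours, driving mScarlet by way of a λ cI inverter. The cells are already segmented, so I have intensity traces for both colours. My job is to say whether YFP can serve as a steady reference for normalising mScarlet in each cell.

These traces come from cells alternating between two kinds of production. In red blocks they make mScarlet, and between those blocks they make the cI that silences it. Although the YFP promoter has no designed cI site, high cI could still pull it down. If I looked only for a burden dip under red, I might pass a reference that sags whenever red is off. Dividing by it would shrink the apparent induction.

I will mark the expected cI level along each trace and use only late, settled frames, because proteins take time to dilute. With P as background-subtracted YFP per cell area, I will calculate R = P(red block) / P(no-red block). A result above one suggests repressor-linked suppression, and one below suggests mScarlet burden. A result near one could hide both.

Then I will run the same programme on cells whose red sensor has no inverter. Flat YFP there, alongside shifting YFP in the original, would implicate the inverter, though the control's reversed and probably weaker output means its load differs. This behaviour is documented only narrowly, so my own ratio decides whether YFP is usable.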